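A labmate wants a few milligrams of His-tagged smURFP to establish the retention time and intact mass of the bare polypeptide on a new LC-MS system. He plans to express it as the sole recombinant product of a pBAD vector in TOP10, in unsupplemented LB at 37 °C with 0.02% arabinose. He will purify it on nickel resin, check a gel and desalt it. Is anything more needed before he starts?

He should go ahead as planned, with 0.02% arabinose. Induction strength deserves a second look when smURFP is made together with heme oxygenase and is meant to fluoresce. In that setting, inducing strongly can leave the majority of chains without biliverdin, and it is worth comparing loading and yield with tenfold less arabinose before scaling up.

Here, smURFP is the only recombinant product. With no co-expressed heme oxygenase and no biliverdin added to the medium, the chains will be empty however gently he induces, and empty chains are what he wants to measure. A second culture at lower induction would have no loading to improve and would probably give him less protein. Incubating the product with biliverdin would spoil the reference by adding mass to it.

He should expect an essentially colorless eluate with negligible absorbance at 642 nm, and judge it by the ordinary criteria of yield, purity and agreement with the calculated mass. The plan is approved without changes.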